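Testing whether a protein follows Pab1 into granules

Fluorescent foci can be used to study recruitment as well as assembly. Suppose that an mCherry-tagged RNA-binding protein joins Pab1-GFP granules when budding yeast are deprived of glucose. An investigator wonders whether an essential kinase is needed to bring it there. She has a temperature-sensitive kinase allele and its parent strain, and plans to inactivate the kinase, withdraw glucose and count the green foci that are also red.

Recruitment can be measured only if granules form, and the customary hour at 37°C can itself suppress them. She should therefore resuspend both strains in glucose medium prewarmed to 37°C for only about 10 minutes, then starve them warm for 10 minutes and image. An hour at a semi-permissive 33°C is an alternative. Because these timings have limited support, she should verify that the heated parent forms granules about as well as the unheated parent. Sparse granules call for less heat rather than longer starvation. Normal recruitment remains inconclusive until kinase inactivation is confirmed.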